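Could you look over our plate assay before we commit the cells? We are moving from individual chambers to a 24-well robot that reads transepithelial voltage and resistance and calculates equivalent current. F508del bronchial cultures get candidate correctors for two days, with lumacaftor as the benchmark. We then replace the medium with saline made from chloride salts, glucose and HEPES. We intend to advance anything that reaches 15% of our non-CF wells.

Change the assay saline first, because yours lacks phosphate. That can remove more than half of lumacaftor-rescued airway current while sparing wild-type current, so useful compounds could miss your cutoff on plates with perfect controls. Phosphate in the growth medium gives no protection.

1. Supply 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ above and below the cells, subtracting 4.9 mM from the KCl. Add calcium from a separate stock, adjust to pH 7.4 at 37°C, and check for cloudiness.
2. Retain apical sodium, which the phosphate effect requires. Silence sodium channels with amiloride.
3. Stimulate CFTR, then take I as the fall in equivalent current after CFTRinh-172. Score wells as 100 × I(treated)/I(non-CF), with vehicle shown alongside and identical solutions throughout.
4. Before fixing the cutoff, split a pilot plate between salines with and without phosphate, matching potassium, chloride and pH. Expect higher lumacaftor responses with phosphate and similar non-CF responses.

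That pilot matters because the evidence is limited and comes from Ussing chambers. Your new compounds may also be affected to different degrees.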